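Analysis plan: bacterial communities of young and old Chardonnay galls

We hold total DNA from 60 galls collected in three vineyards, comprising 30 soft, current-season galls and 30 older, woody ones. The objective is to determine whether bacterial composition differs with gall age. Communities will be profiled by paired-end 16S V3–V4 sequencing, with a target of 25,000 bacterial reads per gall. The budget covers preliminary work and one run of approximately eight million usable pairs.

Because conventional primers predominantly recover chloroplast from galls, the reverse primer will terminate on a conserved bacterial base that mismatches grapevine chloroplast. It will be synthesised with one phosphorothioate bond between its last two bases. This protection is required from the outset, since our proofreading enzyme, Phusion, is otherwise expected to remove the mismatch and amplify chloroplast again.

Database coverage will be assessed with no mismatches allowed in the five terminal bases. Poorly covered groups, including Cyanobacteria, will not be interpreted as absent.

Evidence on primer editing is inconsistent across laboratories. Two extracts per age class will therefore be sequenced with conventional and modified primers, and organelle assignments verified against host references. Unless chloroplast is almost eliminated, work will pause for review of the mismatch, protection and polymerase.

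Only after this criterion is met will we provisionally assume 30–90% bacterial reads, the balance being chiefly mitochondrial. Capacity will equal usable pairs × lowest pilot bacterial fraction / (target depth × pooling margin). A fraction of 0.3 and a margin of 1.5 would permit 64 libraries.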